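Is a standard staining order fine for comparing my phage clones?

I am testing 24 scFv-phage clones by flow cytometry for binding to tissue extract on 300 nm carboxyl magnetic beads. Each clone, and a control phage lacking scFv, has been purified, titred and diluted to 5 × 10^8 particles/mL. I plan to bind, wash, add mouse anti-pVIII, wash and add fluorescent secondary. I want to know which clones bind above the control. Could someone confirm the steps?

Yes, go ahead with the usual order. Washing before the primary becomes a concern when supernatants contain unknown, widely differing amounts of phage. High producers then leave more nonspecifically stuck particles and can be mistaken for binders, and keeping free phage present during primary staining can help level the background. Your clones and control are all at the same modest concentration, so differences in yield cannot create that confusion.

1. Couple the extract covalently to the beads, and verify the coating with antibodies against proteins you know it contains.
2. For each sample, combine 100 µL of diluted phage with 40 µL of beads carrying about 200 ng of protein. Set up replicate control wells and, if you have one, a known binder at the same concentration.
3. Leave everything overnight at 4°C.
4. Pellet the beads at 8,000 × g for 10 minutes, adjusting this to suit your beads and vessels. Remove the liquid and wash in PBS.
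5. Resuspend in mouse anti-pVIII at 1 µg/mL, and shake at room temperature for one hour.
6. Pellet again, discard the antibody solution and wash in PBS.
7. Stain with fluorescent anti-mouse at about 4 µg/mL, protected from light, for the time its supplier recommends. Wash and resuspend for the cytometer.
8. Collect 10,000 events per sample and record the geometric mean fluorescence.
9. Divide each clone's value by the average of the matched control wells. A ratio of two or more is a reasonable starting cutoff, but it is arbitrary, so make sure it lies beyond the scatter of your controls.

Avoid reading the ratios as an affinity ranking. Even with equal phage input, brightness depends on how well each scFv is displayed and how plentiful its antigen is. Sequence the clones that pass and confirm them on tissue sections.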